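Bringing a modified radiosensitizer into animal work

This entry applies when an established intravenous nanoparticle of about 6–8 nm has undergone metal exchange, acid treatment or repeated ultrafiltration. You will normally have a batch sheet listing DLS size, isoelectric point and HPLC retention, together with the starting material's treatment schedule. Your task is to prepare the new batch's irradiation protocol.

Matching batch sheets can arise even when processing strips out the smallest particles, because larger ones dominate scattering and surface chemistry may hardly change. Renal clearance can nevertheless slow considerably.

1. Run both batches by Taylor dispersion with ICP-MS to expose small shifts. Separate fragments with a multi-Gaussian fit. Compute D = r²t/(24σ²) using capillary radius, mean elution time and temporal variance, then diameter = kT/(3πηD) using thermal energy and viscosity.
2. Always measure biodistribution for both at treatment dose, because the link to size rests on little evidence. Allow at least three tumor-bearing animals at the previous interval, 1, 4 and 24 hours and 7 days.
3. Assay every metal in blood, tumor, kidney, liver, spleen and irradiated tissues. Ratios matching the injectate support stability without proving it.
4. Irradiate when blood and adjacent tissues have emptied while tumor retention is strong. This choice matters most, since circulating particles can sensitize healthy tissue even at peak tumor uptake.
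5. Examine liver enzymes and histology if liver uptake rises, to detect injury.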